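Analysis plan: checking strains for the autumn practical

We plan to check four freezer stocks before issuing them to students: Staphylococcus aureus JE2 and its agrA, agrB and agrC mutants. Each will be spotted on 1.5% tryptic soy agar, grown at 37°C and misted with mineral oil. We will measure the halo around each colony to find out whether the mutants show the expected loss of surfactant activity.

Halo width will be the only outcome. A second measurement is needed when different isolates are ranked, because on this agar an S. aureus isolate can have a smaller halo than S. epidermidis and still yield the more active colony extract. Our four stocks, however, are JE2 and its own agr mutants. In that background the halo depends on agr quorum sensing and follows expected modulin output, so testing extracts would add nothing to this check.

For each stock, we will grow three independent overnight cultures in tryptic soy broth and spot 5 µL of each. At 24 hours, we will airbrush the plates with a fine oil mist, photograph them immediately and measure from the colony edge to the halo edge.

The wild type should form a halo, and the three mutants should form none. A run without a wild-type halo will be repeated, and any mutant stock with a halo will be held back for an identity check. Stocks that show the expected pattern in all three cultures will go to the class.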